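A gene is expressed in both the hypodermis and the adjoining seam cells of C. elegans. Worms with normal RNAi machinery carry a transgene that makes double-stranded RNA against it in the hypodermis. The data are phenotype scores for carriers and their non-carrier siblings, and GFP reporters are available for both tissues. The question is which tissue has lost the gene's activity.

Seam silencing requires RNA that is either made there or imported. The native dpy-7 promoter is weakly active in dividing seam cells, so remove the first source by using hypodermis-specific dpy-7syn1. That leaves import, which systemic RNAi permits but does not guarantee. An intron-spaced hairpin, apparently with this driver, can strongly silence hypodermal GFP while the seam stays bright. Therefore, expect local knockdown with that design. Because evidence is thin and results elsewhere are mixed, express a GFP hairpin the same way and compare both reporters with non-carriers, holding each tissue's exposure fixed.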